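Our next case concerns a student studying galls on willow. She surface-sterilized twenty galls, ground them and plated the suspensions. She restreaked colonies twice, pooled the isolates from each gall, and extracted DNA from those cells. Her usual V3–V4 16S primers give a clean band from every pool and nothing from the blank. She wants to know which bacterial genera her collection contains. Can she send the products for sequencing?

The word "gall" should make you ask what went into the extraction tube. When it is plant tissue, chloroplast and mitochondrial rRNA genes can swamp the bacterial ones. You would then sequence a pilot with chloroplast-discriminating V5–V7 primers and size selection, because success varies between labs and has to be checked in your tissue. If host reads persisted, you would put C3-spacer blocking oligos against the offending organelles in the first PCR.

But her DNA came from colonies that had been restreaked twice. Willow organelles do not multiply on agar, and the plant debris stayed behind on the first plate. There is essentially no host template, so a blocker would have nothing to block.

She should therefore go ahead with her V3–V4 products. She cleans and indexes them, sequences them with the blank, and classifies the quality-filtered reads, which will also confirm that they are bacterial. She checks that the rarefaction curves flatten and then lists the genera in each pool. That describes her cultured collection, which is what she asked about.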